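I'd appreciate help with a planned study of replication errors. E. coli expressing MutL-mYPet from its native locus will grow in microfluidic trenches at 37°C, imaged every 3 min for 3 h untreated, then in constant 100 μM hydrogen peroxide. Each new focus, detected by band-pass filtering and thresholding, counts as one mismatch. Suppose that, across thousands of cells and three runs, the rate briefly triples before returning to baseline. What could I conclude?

The reading depends on a focus meaning the same thing before and during treatment, so I'd first consider whether peroxide could create unrelated spots, such as MutL-mYPet aggregates. To triple the count, these would have to appear at twice the normal rate of real foci and then stop appearing while peroxide was still flowing. Native expression and a monomeric fluorophore make that unlikely. Aggregates also tend to persist and collect near the poles, whereas most mismatch foci are brief and lie over the nucleoid, so your movies should distinguish them. A mutS deletion, which should abolish the burst, would confirm this directly.

I'd also consider sampling. Frames 3 min apart miss some short-lived foci, so slower repair could increase the fraction you catch. To explain the whole effect, focus lifetimes would have to roughly triple or more, which should noticeably increase the share lasting across consecutive frames. You can check that in the same data. Extra mismatches are the more natural explanation, since peroxide damages both template DNA and nucleotide pools. Counting only new foci already prevents persistent ones from being scored repeatedly.

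Finally, the return to baseline could reflect stalled replication, because cells that aren't copying DNA make few mismatches. At 100 μM, however, E. coli normally induces its OxyR defences and resumes growth after a short lag. Provided elongation has recovered in your traces, lasting arrest won't explain the decline.

You could reasonably conclude that sudden peroxide exposure causes a brief, roughly threefold burst of MutL-detected replication mismatches, which subsides despite continued exposure, consistent with the cells adapting. Report it as a relative rate of detected mismatches. It isn't a measurement of fixed mutations, since most marked mismatches are repaired and some oxidative mutations arise without recruiting MutL.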